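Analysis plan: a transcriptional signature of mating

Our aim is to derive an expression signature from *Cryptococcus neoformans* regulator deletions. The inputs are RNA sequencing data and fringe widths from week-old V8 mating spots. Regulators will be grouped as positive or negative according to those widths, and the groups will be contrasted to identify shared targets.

Group labels must be verified before any contrast is fitted. Repressor deletions may filament at around 8 hours but end with reduced fringes, landing in the wrong group. Each cross will therefore be diluted to equal density, spread thinly on V8 slides, and imaged near 8, 18 and 44 hours. Relative to wild type, advanced onset with more filaments per interior cell will define negative regulators, and the converse will define positive ones. Unclear cases will remain unassigned. Since findings elsewhere are inconsistent, we will check labels against early pheromone expression.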